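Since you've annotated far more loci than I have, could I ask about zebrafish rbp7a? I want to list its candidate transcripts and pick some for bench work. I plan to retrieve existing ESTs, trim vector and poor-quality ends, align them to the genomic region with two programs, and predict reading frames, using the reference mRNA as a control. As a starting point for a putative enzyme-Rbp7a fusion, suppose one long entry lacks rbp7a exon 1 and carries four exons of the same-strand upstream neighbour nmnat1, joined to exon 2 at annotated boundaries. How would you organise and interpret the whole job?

I'd first confirm that both aligners recover the known exon structure from the reference mRNA, using a genomic window that includes all of nmnat1. Then I'd keep ESTs that map best to this locus and group them by splice junctions, recording the tissues and number of independent clones for each pattern. ESTs are partial, so a late start alone wouldn't count as a new transcript.

The long entry looks like read-through transcription. The genes are neighbours on the same strand, and a first exon has no splice acceptor, so an nmnat1 donor would naturally skip rbp7a exon 1 and join exon 2. An accidental cloning chimera would be very unlikely to join adjacent genes precisely at their splice sites.

Could it be a rare splicing event that happened to be cloned? One EST can't tell you how often it's made, which would matter if you were claiming an established isoform. But you're choosing candidates, and a properly spliced entry with a unique, easily assayed junction earns its place.

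Next I'd translate it from the nmnat1 start codon. If no stop intervenes and the exon phases match, it predicts an Nmnat1-Rbp7a fusion, and I'd note how much of each domain remains. Otherwise, it predicts an Nmnat1 product without the Rbp7a sequence, possibly subject to nonsense-mediated decay. I'd annotate the other patterns the same way and rank them by support and coding consequence.

For the bench, take the reference transcript, the best-supported variants that alter the protein, and this entry. List it as a candidate nmnat1-rbp7a read-through transcript supported by one EST, with high priority if it is in frame. Start with RT-PCR across the junction in the source tissue or stage, sequence the product, and then recover the full-length transcript.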